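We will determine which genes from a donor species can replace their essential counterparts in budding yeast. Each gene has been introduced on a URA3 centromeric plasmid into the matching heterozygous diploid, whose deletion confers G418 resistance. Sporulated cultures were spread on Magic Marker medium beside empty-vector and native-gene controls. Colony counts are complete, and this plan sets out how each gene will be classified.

We will dissect tetrads from every negative or ambiguous construct, with both controls, before classifying it. Plating can miss roughly a third of real complementation, including partial rescue and even native-gene rescue. Spores will grow nonselectively for a week. Recurring survivors, including small or third colonies, will count as rescue if they resist G418, grow without uracil, and fail on 5-FOA. A negative requires native-gene rescue and no rescued spores once about fifteen plasmid-bearing wild-type spores have appeared. Because evidence is limited and laboratories' results differ, we will check how often dissection overturns our plating calls.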